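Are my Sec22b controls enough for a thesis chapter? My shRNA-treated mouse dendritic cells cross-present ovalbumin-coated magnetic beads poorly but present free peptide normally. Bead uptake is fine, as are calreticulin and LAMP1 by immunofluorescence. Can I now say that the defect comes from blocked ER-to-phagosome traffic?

Not yet. All those controls can pass when Sec22b shRNA has removed most IRAP/syntaxin 6 storage endosomes. Without the peptidase IRAP, phagosomes mature too quickly and cross-presentation suffers even with ER traffic intact.

Label both proteins with Sec22b, take unsaturated stacks at matching settings, and make per-cell scatterplots of each against Sec22b, including non-targeting cells. If Sec22b-dim cells lack both, you cannot blame ER traffic alone. Normal levels argue against this alternative. The evidence comes from a single, possibly off-target hairpin, so add a rescue with resistant Sec22b.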